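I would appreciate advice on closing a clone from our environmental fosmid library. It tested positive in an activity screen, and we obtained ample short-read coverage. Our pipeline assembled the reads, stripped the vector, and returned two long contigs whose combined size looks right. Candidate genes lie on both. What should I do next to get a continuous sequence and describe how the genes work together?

Most people would order more short reads or switch assemblers, assuming a repeat or coverage gap. Neither can produce a continuous insert if the circle actually holds two inserts separated by two backbones. Identical backbones collapse during assembly and vanish during stripping. The combined size can still look right, because packaging only requires the whole construct to be roughly 38 to 52 kb.

I would proceed as follows.

1. Restreak to exclude a mixture of clones.
2. Look for vector junctions in unstripped reads. Geometry predicts two for one insert and four for two, although this shortcut still needs confirmation.
3. Above all, assemble the intact circle from long reads, retaining vector. Accept it only when reads bridge each full backbone between unique flanks.
4. Verify it with a digest whose predicted pattern differs between the two structures.

A vector-free join gives you your continuous insert. If vector intervenes, analyze each insert as potentially coming from a different organism, and express the candidates to locate the activity. Until then, describe their linkage as unresolved.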